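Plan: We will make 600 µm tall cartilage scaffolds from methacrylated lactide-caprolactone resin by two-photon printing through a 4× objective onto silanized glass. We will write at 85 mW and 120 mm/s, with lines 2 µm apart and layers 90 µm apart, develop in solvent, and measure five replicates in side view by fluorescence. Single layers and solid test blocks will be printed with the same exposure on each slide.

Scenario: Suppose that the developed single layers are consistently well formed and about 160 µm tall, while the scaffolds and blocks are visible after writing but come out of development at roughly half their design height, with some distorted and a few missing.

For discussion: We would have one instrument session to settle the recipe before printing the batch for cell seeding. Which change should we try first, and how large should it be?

Our single layers are 160 µm tall and our step is 90 µm, which seems to give a comfortable 70 µm overlap. But fluorescence shows how much material survived, without telling us how strong it is. Exposure falls away above and below the focus, so each layer probably has a firm core with barely gelled edges. A single layer can survive because the glass supports it, whereas a stack depends on those weak edges bonding to each other. If our 4× objective works through air and the software does not correct for refraction, the true step in resin could also be about 135 µm, leaving very little overlap.

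The solid blocks fail too, which argues against slender struts or pore design as the main cause. Poor adhesion to glass could explain the missing pieces, but hardly the short survivors, and the single layers stay attached. A simple axial scaling error would not explain distortion and loss. Seeing the structures after writing only shows that the refractive index changed, which can happen before the network is strong enough to withstand solvent. The likeliest reading is that weakly cured material between layers washes out, collapses or separates during development.

More power or slower scanning might help, and we cannot exclude some loss of dose with depth. However, extra power risks bubbles and wider struts, and both changes alter an exposure that already makes good layers. Closer layers would put well cured material into the joints and raise the accumulated dose throughout. A modest move to 70 or 80 µm could leave the cores apart and use up our session on an ambiguous failure. If the firm core is, say, half the visible height, we need a true step well below 80 µm.

We should therefore cut the layer spacing threefold, from 90 to 30 µm, keeping the design height, power, speed and line spacing unchanged and accepting roughly triple the writing time. As a precaution, we should put 45 and 20 µm versions on the same slide and develop them during the session, choosing the widest spacing that gives full height with open pores. We can be fairly confident about the direction of this change, though less so about the exact value.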